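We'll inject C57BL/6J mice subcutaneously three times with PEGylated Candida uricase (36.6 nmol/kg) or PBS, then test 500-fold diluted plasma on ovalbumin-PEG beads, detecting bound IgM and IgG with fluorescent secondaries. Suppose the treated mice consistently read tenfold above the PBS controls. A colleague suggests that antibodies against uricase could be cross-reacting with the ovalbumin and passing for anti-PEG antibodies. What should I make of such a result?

Your colleague is right that these mice will probably make antibodies against uricase, since it is a foreign fungal protein given repeatedly. To explain your signal, though, those antibodies would have to recognise chicken ovalbumin, an unrelated protein with a different fold, and do so strongly enough to give ten times background at a 500-fold dilution, consistently across animals. An occasional weakly cross-reactive clone is possible, but a response of that size is very unlikely. Putting PEG on an unrelated carrier is the standard way to separate antibodies against the polymer from those against the protein.

I would also consider whether immunisation simply raises sticky, polyreactive IgM, which the PBS controls would not reproduce. That could lift the background modestly, but low-affinity binding is much reduced by dilution and washing, and it is a poor explanation for a tenfold rise, particularly in IgG. If both conjugates use the same coupling chemistry, some antibodies could also recognise the linkage. That small, partly buried group is unlikely to dominate over the long, repeating PEG chains.

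By contrast, the intended explanation requires nothing unusual. Many PEG chains on a large foreign protein can cross-link B cell receptors while the protein supplies T cell help, which favours both IgM and class-switched IgG against the polymer.

I would read the result as showing that PEGylated uricase induced anti-PEG antibodies, in whichever isotypes show the rise. The tenfold figure describes binding signal at that dilution, so you would need a dilution series to express it as a titre. If your colleague wants a direct demonstration, plain ovalbumin beads should stay near background and excess free methoxy-PEG should compete away most of the signal, but I would expect those checks to confirm your reading.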